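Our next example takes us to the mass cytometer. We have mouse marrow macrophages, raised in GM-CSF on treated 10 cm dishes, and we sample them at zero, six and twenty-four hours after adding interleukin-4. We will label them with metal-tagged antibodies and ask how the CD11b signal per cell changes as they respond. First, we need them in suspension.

Give these cells ten minutes of Accutase at room temperature, and gently scrape off whatever stays behind. You will want to warm the dish or wait longer. Doing so can cost you CD11b signal, probably because the enzymes cut the protein, and a metal-tagged antibody needs its binding site just as a fluorescent one does. Cells at different time points need not lose equal amounts, so even consistent handling could bend your curve.

At the bench, rinse with calcium- and magnesium-free PBS, add 4 mL of Accutase, and start your timer. When it rings, pipette the free cells into cold medium containing 10% serum. Scrape the others into cold PBS and put both portions together. Spin at 300 × g for ten minutes, wash, and label, including a viability reagent suited to the instrument.

This advice rests on limited flow cytometry evidence, so verify your panel against companion dishes scraped after 15 minutes in EDTA on ice. Gate the same live populations and divide the Accutase signal by the EDTA signal. Is the ratio below one by more than replicate spread? Then digest more briefly or go enzyme-free.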